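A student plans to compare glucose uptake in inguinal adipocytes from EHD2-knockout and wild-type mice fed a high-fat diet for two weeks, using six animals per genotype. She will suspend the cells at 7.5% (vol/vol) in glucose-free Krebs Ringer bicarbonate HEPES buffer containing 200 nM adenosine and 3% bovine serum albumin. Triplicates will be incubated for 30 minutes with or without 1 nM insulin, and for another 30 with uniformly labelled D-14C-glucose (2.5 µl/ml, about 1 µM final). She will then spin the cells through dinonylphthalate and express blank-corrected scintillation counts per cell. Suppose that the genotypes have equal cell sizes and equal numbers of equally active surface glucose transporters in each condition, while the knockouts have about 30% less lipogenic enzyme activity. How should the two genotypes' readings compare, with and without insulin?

The counter responds to carbon-14 that travels with the adipocytes as they float through the oil. This includes free glucose, intermediates, glycogen and lipid, but excludes label released as carbon dioxide or lactate. Because much of the retained label has been metabolised, lower lipogenic activity could in principle resemble lower uptake.

For that to happen, metabolism would have to limit trapping. At about 1 µM, glucose is far below the Km of both the transporters and hexokinase, and the flux is tiny compared with that at millimolar glucose. Entering molecules are mostly phosphorylated before they can leave, and the downstream enzymes have ample spare capacity. Losing 30% of lipogenic activity should therefore cause no appreciable backlog, even with insulin. Some carbon might be redistributed, but label diverted from fatty acids into glyceride glycerol or glycogen is still counted. Only a substantial change in the fraction exported would separate the genotypes, which is unlikely with so modest a deficit and so small a load.

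Signal could also arise without any transport, from medium carried through the oil. That would give low counts unresponsive to insulin. With equal cell sizes and equal suspension densities, this carryover should be similar in both genotypes, and the blank corrects for it.

The two genotypes should give essentially equal counts per cell without insulin, and equal, higher counts with 1 nM insulin, so their fold stimulation should also match. At this tracer concentration the assay principally reports transport, and the lipogenic deficit should not produce a corresponding fall in the knockout readings.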